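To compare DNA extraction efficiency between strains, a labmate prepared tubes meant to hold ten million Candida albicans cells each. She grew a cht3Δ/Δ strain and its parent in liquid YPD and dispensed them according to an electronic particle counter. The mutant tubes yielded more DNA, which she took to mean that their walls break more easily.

Most people would first vortex harder and recount, but this mutant remains joined at its septa in YPD broth, so each counted particle brings several genomes. She should regrow both strains where the defect is not apparent, on Winge agar (0.3% yeast extract, 0.2% glucose and 2% agar, w/v) at 30°C. A 24-hour plate is followed by a 14-hour restreak, from which cells are collected, washed and resuspended in PBS, bypassing broth entirely. As the supporting observations are sparse, she should confirm mostly single or budding cells before filling new tubes.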